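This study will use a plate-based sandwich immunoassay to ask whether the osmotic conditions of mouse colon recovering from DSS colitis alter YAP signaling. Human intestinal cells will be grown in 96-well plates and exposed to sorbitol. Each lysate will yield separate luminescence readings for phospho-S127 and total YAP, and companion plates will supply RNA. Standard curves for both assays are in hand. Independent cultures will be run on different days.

The primary contrast will be 0.1 M sorbitol against volume-matched medium at 20 minutes, because the regenerating colon's osmolality rises by approximately 100 mOsm/kg. The outcome will be the log ratio of phospho-S127 to total YAP, compared within plates, with independent cultures as replicates. We predict a decrease, supported by increased CTGF and CYR61 transcripts.

Each plate will carry 0, 0.05, 0.1, 0.2 and 0.4 M at uniform density. Every dose will be estimated separately. We will not pool doses, fit a monotonic curve or select the dose with the largest assay window. Customary doses of 0.2 M or more raise phosphorylation, so those approaches could conceal or invert the response relevant to colon. A weak primary result will not justify a higher dose.

Mechanistic analyses will test whether OXSR1 knockout eliminates the decrease and gene induction, and whether the decrease persists after NLK knockdown.

Because prior evidence is slight and inconsistent between laboratories, the dose series will determine whether reversal occurs in these cells. Exposure time will be examined separately.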